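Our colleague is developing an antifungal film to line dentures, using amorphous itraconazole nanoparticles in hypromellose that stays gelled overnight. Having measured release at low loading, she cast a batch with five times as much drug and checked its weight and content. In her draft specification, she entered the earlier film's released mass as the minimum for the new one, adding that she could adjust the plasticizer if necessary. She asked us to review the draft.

Amorphous nanoparticles can dissolve faster than drug leaves a long-lasting gel, so higher loading may cause internal precipitation and reduce the mass released. Her minimum could therefore be too high by twofold or more. Evidence across drugs is thin, so she should measure both strengths side by side, in medium that can dissolve the full dose, and compare mass released per area. If the stronger film gives less, she should try a matrix that breaks up sooner, such as hydroxypropyl starch, and retest. Changing the plasticizer is unlikely to recover the loss.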